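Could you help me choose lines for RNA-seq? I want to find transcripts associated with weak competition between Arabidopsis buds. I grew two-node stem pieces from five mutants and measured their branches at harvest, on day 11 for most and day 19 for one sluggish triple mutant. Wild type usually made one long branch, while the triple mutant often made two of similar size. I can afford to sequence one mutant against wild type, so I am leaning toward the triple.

Confirm the phenotype before paying for libraries. A dominant branch can stop, letting the suppressed bud catch up, so your triple mutant could have strongly competing buds. The extra days do not guarantee a matched stage.

Regrow the candidates with wild type and measure both buds daily. For each explant, plot top against bottom length, joining successive days. Diagonal paths show simultaneous growth. Paths that follow an axis and then bend toward the diagonal suggest inhibition followed by release. Sequence a line whose paths are mostly diagonal, or you risk profiling the opposite of the trait you want.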